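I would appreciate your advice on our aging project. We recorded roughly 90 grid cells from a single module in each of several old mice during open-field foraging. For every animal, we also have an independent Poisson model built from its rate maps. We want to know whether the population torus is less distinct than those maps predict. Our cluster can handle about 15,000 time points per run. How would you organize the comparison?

The usual choice is to sample time points randomly from both datasets, but that could manufacture an apparent deficit. Recorded tori largely fade under random sampling, whereas Poisson tori benefit. The most active vectors favor recordings instead, probably because they capture reliable peaks of shared rhythms. In your model, they capture excess noise.

Make both selections your primary analysis. For each mouse and model, take 15,000 random movement vectors and the 15,000 with the highest mean activity.

Then create a rhythmic control. Read the peak frequencies from that mouse's spike spectra, add cosines at those frequencies, rectify, and rescale to average one. Multiply all model rates by this signal and apply both selections again. It should follow the recording's pattern.

Use identical processing through H2, compare both loops and the cavity against shuffles, and repeat over about 20 simulations and draws. Report all six conditions, including any change of winner.

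This expectation rests on limited rat data, so let these comparisons establish whether, and how strongly, it holds in old mice.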